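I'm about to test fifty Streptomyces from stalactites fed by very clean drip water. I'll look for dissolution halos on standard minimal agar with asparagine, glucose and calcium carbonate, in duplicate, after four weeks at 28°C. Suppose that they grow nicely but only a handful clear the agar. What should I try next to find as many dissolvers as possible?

You would be judging organisms from a lean habitat entirely by what they do amid plenty. Living things often reveal a property only when pressed, so thriving cultures can give an incomplete picture. People who grow colon lining meet this problem: a cell sheet that looks sound with air above it can fall apart once oxygen is withdrawn and bacteria arrive. Only then does the quality of its support show.

Your handsome colonies could be as uninformative as that aerated sheet, with scarce carbon being the condition left untested. You might discard most of your dissolvers, and agreeing duplicates would give no warning.

So take the sugar out before you think of adding more. On minimal medium, glucose can suppress carbonate clearing by cave Streptomyces. The reason is unknown, and you couldn't guess it from dilute nutrient agar, where glucose encourages clearing.

Pour minimal agar with 2 g/l CaCO₃ and no added sugar, alongside an otherwise identical batch with 5 g/l glucose. Spot all fifty on both, include uninoculated plates, and score growth and halos separately after four weeks at 28°C. Since you haven't started, you can save a month by running this pair from the outset.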